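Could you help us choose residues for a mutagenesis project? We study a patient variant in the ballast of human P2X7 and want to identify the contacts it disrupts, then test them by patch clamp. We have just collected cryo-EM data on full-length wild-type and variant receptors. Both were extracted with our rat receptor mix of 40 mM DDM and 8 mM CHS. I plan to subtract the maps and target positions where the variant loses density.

Hold off on choosing residues, because your extraction could erase ballast density regardless of genotype. The human receptor is more dependent on cholesteryl hemisuccinate (CHS) than the rat receptor is. A shortage weakens the cytoplasmic part of the map while sparing the ectodomain and membrane helices, which could easily pass for a local effect of your variant.

1. Check both proteins for truncation on a gel, and sort each dataset by 3D classification. Intact wild type with many particles lacking cytoplasmic density points toward the preparation.
2. Most importantly, remake both samples side by side using 40 mM DDM and 17 mM CHS for solubilization. Each 25 mL extraction needs 510 mg DDM and 258 mg CHS Tris salt, sonicated into solution beforehand. Keep your column buffers.
3. Measure the fraction of complete particles again. This is your check on a concentration that has only qualitative support.
4. Once wild type shows a clear cap, anchor and ballast, compare the structures and take reproducibly altered contacts forward to patch clamp.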